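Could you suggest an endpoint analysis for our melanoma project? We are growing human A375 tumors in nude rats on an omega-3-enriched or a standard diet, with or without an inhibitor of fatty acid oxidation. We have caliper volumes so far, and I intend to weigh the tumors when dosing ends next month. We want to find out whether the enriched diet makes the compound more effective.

Caliper readings and weights arise from everything in the lump: living cancer, dead tissue, stroma and fluid. Your treatments could change that mixture, allowing cancer cells to disappear without shrinkage. The evidence is limited and comes from mouse carcinomas, so check whether composition differs among your rats.

Prespecify viable burden as primary. After equal treatment durations, weigh each tumor, halve it, drain it consistently and weigh it again. Prepare complete cross-sections from at least three evenly spaced depths, retaining and recording torn ones.

Melanomas usually lack keratin, so replace the usual pan-keratin stain with a human-specific marker, such as human mitochondrial antigen. Add a nuclear stain and neighboring H&E. Vimentin alone cannot identify stroma here, because melanoma expresses it too.

Most importantly, score entire sections, blind and with fixed, manually verified thresholds. Accept only human cells with intact nuclei outside necrosis. For each rat, calculate:

Burden = drained weight × viable human-cell area / total tissue area.

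The denominator includes necrosis and stroma but omits skin and empty spaces. Estimate the drug effect within each diet, then test the diet-by-drug interaction on log burden.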